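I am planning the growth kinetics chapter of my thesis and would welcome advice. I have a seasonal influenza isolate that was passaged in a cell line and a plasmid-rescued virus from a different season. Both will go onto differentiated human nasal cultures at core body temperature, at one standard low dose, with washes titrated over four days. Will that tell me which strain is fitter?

One dose could mislead you. In these cultures, a passaged isolate can fall behind at multiplicities of 0.01 and 0.1 while keeping pace at 0.001. Its curves flatten as the inoculum rises, whereas the rescued virus reaches much the same titers.

Give each virus three inserts at each of those doses, and make 0.001 your primary comparison. Multiply the counted cells by the multiplicity to get the inoculum. A count of 400,000, for example, calls for 400, 4,000 and 40,000 TCID50. Then plot each virus's three curves together.

If the gap is similar throughout, report that the ranking holds across this range. If it opens only at higher doses, something in the stock is probably responsible. Test that by running your stock beside an independently prepared one of matching sequence, in triplicate, at 0.001 and the affected dose.

Should both preparations flatten, keep a genetic difference and a shared stock problem under consideration, and report the gap as dose dependent. Should yours alone lag, and only at the higher dose, replace it or do the thesis comparison at 0.001.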